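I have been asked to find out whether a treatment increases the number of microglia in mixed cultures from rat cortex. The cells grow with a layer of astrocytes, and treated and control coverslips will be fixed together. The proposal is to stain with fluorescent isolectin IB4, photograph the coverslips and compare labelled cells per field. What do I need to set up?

A quick lectin count could have me announcing proliferation when not one cell had been added. In these cultures IB4 brightly labels only round microglia and misses ramified ones, so rounding up alone raises the count.

My totals have to come from Iba1 or CD11b, which show both shapes. I'll use Iba1 with a Cy3 secondary and keep FITC-IB4 in the other channel. I'll stain sister cultures together, hold the imaging settings fixed and take at least ten random fields per culture. Every Iba1-positive cell counts, whatever its shape. Round, IB4-bright cells get a separate tally on coded images, with constant size and intensity limits.

I can't just scale up the lectin count, because the size of the shortfall isn't established and treatment may change it. To see mine, I'll score IB4 alone in both groups, then reveal Iba1 and count what I overlooked.

More round cells with an unchanged total will point to a shape change. I'll claim more microglia only if the Iba1 total rises.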